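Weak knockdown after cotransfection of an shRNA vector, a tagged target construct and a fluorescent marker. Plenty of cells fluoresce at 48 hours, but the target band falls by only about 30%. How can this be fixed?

The likeliest cause is that the target construct is outproducing the shRNA, followed by a weak hairpin. Some cells may also express the target without the shRNA, since even premixed plasmids aren't always expressed together, and a separate marker can't vouch for either. First confirm that the hairpin's site is in your construct, since a UTR hairpin will miss an ORF-only plasmid, and codon optimization can destroy the match.

1. Cut the target DNA. Try shRNA to target ratios of 5:1, 10:1 and 20:1, using about 50 to 100 ng of target per six-well well. Keep total DNA constant and premix the plasmids before adding reagent.
2. Give the shRNA more time. Target protein made before silencing starts can linger, so harvest at 72 hours. Transfecting the shRNA a day ahead is an option, but separate transfections may reach different cells.
3. Test three or four other hairpins, as many simply work poorly. Sequence your current one too, because hairpins can mutate during cloning.
4. Check the blot with a dilution series of control lysate, since saturated bands understate knockdown.

To separate these in one experiment, run the ratios beside a nontargeting control and a validated hairpin, ideally against the tag. If only the validated one works, replace yours. If mRNA falls well by qPCR on DNase-treated RNA but protein doesn't, wait longer. If both hairpins fail, check co-expression: replace the marker plasmid with a different color on each vector, expressed from its own promoter, and blot sorted double positives.

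Should it stay weak, use an siRNA pool at 10 to 20 nM, or select stable lentiviral shRNA cells.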